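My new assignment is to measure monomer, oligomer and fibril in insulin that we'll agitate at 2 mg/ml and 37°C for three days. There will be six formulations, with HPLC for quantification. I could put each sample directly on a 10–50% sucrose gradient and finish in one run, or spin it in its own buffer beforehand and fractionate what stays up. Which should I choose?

The direct route gives me only one coordinate for sorting several forms of the same substance. Any two that coincide on it will merge, and I'll probably label them as the familiar one. Drug chemists meet this when an unrecognised crystal shares a Raman band with the melted drug and gets called amorphous.

For me, the ambiguous signal would be protein in the heaviest sucrose. Oligomers there would be booked as fibrils, and a formulation full of them could seem nearly oligomer-free. For insulin, that is only a suspicion.

With γ-synuclein, though, dense oligomers can occupy the fibrils' 50% layer while escaping a 30-minute spin at 100,000g in plain buffer. I'll choose the two-stage route and try those settings, estimating fibrils from the protein lost from solution. The supernatant gets four hours on the gradient at 113,000g, beside fresh insulin to mark the unaggregated zone. To validate this, I'll check that the first spin clears preformed insulin fibrils, and examine the pellet and deepest fraction by electron microscopy. The pellet should be fibrillar and the fraction should not. If short fibrils survive, I'll lengthen the first spin before counting deep material as oligomer.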